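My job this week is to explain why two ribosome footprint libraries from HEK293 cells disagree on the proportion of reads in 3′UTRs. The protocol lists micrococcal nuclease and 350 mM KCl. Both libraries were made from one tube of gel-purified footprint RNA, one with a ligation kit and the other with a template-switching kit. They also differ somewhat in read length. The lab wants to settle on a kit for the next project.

The detail that matters is that both libraries came from the same tube of purified RNA. Seeing this nuclease with 350 mM KCl, I would normally ask about digestion first. Footprints in 3′UTRs survive that salt but are readily digested away, so separate preparations can disagree when their salt or nuclease exposure differs. That effect varies among labs, and I'd check it with a split-lysate titration if I were comparing digests.

Here there was only one digest, and it was over before the material was divided. Whatever it did, both kits received the same fragments. A salt series could not explain their disagreement.

So I'll do an ordinary kit comparison. I'll trim each library according to its kit's instructions, map both to the same annotation, and handle duplicates consistently. Then I'll calculate 3′UTR reads over total mRNA reads within each read length and inspect base preferences at fragment ends. Repeat libraries from the remaining RNA will show reproducibility. I'll recommend the kit with better complexity and less bias, and we'll use it throughout.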